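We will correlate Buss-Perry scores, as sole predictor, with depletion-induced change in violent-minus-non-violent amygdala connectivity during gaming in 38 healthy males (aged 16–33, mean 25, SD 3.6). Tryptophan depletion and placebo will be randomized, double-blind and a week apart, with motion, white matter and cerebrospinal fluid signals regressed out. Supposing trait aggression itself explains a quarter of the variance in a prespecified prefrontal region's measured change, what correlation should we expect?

Let's start with the arithmetic. With one predictor, the variance explained is the squared correlation, so a quarter corresponds to a magnitude of 0.5. Because that quarter refers to the measured change, scanning noise is already included, and we should not discount for it again.

Now, what else differs between high and low scorers? Age could, since aggression tends to decline as people get older. Each man is his own control, so a stable age effect on connectivity cancels, but an age effect on the depletion response would survive. To matter, age would have to relate substantially to both the score and that response. With an SD of 3.6 years, most of our men are in their twenties. If we allow rough, fairly generous correlations of 0.2 to 0.3 for each link, their product is only 0.04 to 0.09. We would need about 0.7 on both to manufacture a correlation of 0.5, which is implausible over this span.

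We can also ask whether motion cancels, since more aggressive players might move more during violent scenes. To survive our double subtraction, that extra movement would have to change with depletion, scale with aggression and persist after nuisance regression. Nothing here suggests such a large residue. Randomized order likewise keeps familiarity with the game from systematically following treatment, and a week is ample for tryptophan to recover.

We should therefore expect a correlation of about 0.5 in magnitude, with the sign depending on the direction of the effect, which the variance alone does not give. The region is prespecified, so selection will not inflate it. With 38 men, the observed magnitude would fall roughly between 0.2 and 0.7 in 95% of samples, and we have about 90% power at a two-sided 0.05 threshold.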